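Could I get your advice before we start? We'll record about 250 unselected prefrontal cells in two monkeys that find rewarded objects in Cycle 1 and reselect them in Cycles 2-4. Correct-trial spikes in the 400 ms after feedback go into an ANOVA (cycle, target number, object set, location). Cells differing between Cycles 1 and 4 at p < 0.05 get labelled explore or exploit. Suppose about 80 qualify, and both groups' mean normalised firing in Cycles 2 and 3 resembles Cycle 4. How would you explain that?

Let's first see what selection alone could produce. Testing 250 cells at p < 0.05 gives about 12 or 13 false positives if nothing is happening, and we have 80. Some labels will be wrong, and selection will exaggerate the gap between Cycles 1 and 4, but chance cannot supply most of that count.

Now we draw the four cycle means. Cycles 2 and 3 did not determine the labels. If we had merely picked noise, Cycles 1 and 4 would split in opposite directions, while Cycles 2 and 3 would fall back to about midway between them. Instead, both side with Cycle 4, in both groups. Provided we normalise each cell on one common scale across cycles, that is largely independent evidence that Cycle 1 really differs. Slow recording drift or satiety also fits poorly, because we would expect a gradual progression rather than a step after the first cycle.

We should then ask what changes at that step. In Cycle 1, a correct choice brings an uncertain reward and new information to remember. From Cycle 2 onward, it confirms something the monkey already knows. Restricting the analysis to correct trials matches the outcome, but does not match its expectedness. In a window just after feedback, reward surprise or memory encoding could contribute substantially. That limits how literally we take the names explore and exploit, while leaving the difference between the two phases intact.

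We would explain the pattern as a real, rapid change in prefrontal feedback activity once the rewarded objects have been found. One group fires more during discovery, the other during reselection, and the change is essentially complete by Cycle 2. The plan is sound for showing that, and we should present Cycles 2 and 3 as the confirmation, since they were not used to choose the cells.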